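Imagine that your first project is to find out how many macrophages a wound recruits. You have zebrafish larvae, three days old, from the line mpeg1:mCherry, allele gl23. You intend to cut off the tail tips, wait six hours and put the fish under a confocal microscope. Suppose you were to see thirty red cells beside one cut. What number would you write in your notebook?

Write "thirty macrophages" and you will have credited some neutrophils to the wrong cell type. This reporter labels a portion of them too.

You can expose them by crossing in mpx:GFP, allele i114, which makes neutrophils green. Expect about one in seven of all the labeled cells to glow in both channels. In our imaginary fish, that might mean twenty-four red-only cells, twelve green-only cells and six with both. Your thirty would be too high by six over twenty-four, or a quarter.

Could those six be macrophages that ate something green? No, the two colors fill their cytoplasm evenly, and such cells travel as neutrophils do.

So image both channels through the whole tail, and use siblings with one reporter to set thresholds and check for leakage. Keep your counting region constant. Go slice by slice, separating cells that overlap. A red cell with only green inclusions remains a macrophage, while one filled with both colors is a neutrophil. For this fish, you would write twenty-four macrophages and eighteen neutrophils.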